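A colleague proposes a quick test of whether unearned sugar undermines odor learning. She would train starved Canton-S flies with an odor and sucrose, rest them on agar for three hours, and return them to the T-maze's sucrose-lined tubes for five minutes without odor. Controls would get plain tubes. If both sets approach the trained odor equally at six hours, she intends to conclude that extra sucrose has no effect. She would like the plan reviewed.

The extra sucrose is being served in maze tubes, where it leaves learned approach intact in hungry Canton-S flies. Served in a housing-type agar vial, it diminishes or even eliminates that approach, for reasons still unresolved. Equal scores would therefore not support her conclusion.

She should keep her timing but use vials of 1% agar lined with dried-sucrose paper, with plain-paper vials as parallel controls. The vials must be unscented, because a novel odor prevents the decline. Afterward, the flies should go back onto sugar-free agar. Approve the plan with that change.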